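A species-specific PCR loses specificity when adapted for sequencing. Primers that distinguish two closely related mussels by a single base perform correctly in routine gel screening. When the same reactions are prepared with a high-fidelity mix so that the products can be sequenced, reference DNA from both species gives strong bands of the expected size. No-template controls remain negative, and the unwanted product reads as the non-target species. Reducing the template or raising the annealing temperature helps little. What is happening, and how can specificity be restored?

The high-fidelity polymerase is proofreading away the discriminating base. Its exonuclease removes the primer's mismatched 3' end, allowing extension on either species. The remedies, in order of convenience, are:

1. Return to the screening Taq and Sanger sequence the product directly. Scattered polymerase errors are generally invisible in the consensus.
2. If fidelity matters, as in cloning, order primers with two or three phosphorothioate linkages at the 3' end to resist trimming.
3. If discrimination remains incomplete, identify specimens with Taq, then amplify separately for sequencing with flanking primers and the high-fidelity mix.

Running both reference DNAs with both enzymes confirms the cause. Trim primer regions before assigning species, since they may reflect the primer rather than the template.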